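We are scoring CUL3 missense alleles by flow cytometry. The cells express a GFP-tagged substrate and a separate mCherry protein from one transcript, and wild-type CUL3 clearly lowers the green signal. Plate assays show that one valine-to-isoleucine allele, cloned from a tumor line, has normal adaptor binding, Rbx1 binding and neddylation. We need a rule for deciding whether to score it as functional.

Begin with what sets the fluorescence. Because mCherry tracks synthesis, the median GFP/mCherry ratio, F, falls as degradation speeds up. Degradation requires assembly, substrate capture and ubiquitin transfer. The plate assays cover assembly, but even a mild cullin change outside known interfaces can weaken capture by the adaptor. Such an allele could pass every plate assay and leave cells as green as empty vector does.

The score must therefore come from the substrate: (F_vector − F_variant)/(F_vector − F_wild-type), at matched, nonsaturating cullin and adaptor expression. One means normal activity, and zero means none.

Fluorescence cannot isolate capture, so briefly inhibit the proteasome to equalize substrate, pull down the adaptor from all three populations, and compare substrate recovered per adaptor.

Finally, removing a working ligase should raise its substrate. Deplete CUL3 and the adaptor separately in the tumor line and several wild-type lines. A rise confined to the wild-type lines, despite good depletion throughout, suggests an already inactive pathway.

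Evidence for such alleles is sparse, so let these measurements decide the score.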